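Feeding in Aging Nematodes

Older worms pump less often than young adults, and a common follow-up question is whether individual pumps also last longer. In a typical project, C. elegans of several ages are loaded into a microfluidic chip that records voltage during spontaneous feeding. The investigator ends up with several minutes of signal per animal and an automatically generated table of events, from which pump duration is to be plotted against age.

The pharynx repolarizes in stages, and each stage leaves its own spike. After contraction starts at E, the corpus produces the large R spike, and the terminal bulb then produces the small r spike. Automated tables usually give E-to-R, so a flat plot can conceal prolonged bulb contraction. Drug responses illustrate the risk: the lengthening of paced wild-type pumps by the L-type antagonist nemadipine-A may be apparent only when timing extends to r.

With ages masked, inspect the trace between each R and the next E. Mark the small recurrent peak that shares R's polarity, compute t(r) − t(E), and average within animals. Plot E-to-R and R-to-r alongside this value to locate any change. An unreadable r is missing data and must never be replaced with R. Tabulate the readable proportion at every age, since unequal visibility can distort the trend.

Support for this approach is limited and inconsistent between laboratories. Validate it at each age by filming the grinder from initial movement to greatest displacement, averaging many pumps.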